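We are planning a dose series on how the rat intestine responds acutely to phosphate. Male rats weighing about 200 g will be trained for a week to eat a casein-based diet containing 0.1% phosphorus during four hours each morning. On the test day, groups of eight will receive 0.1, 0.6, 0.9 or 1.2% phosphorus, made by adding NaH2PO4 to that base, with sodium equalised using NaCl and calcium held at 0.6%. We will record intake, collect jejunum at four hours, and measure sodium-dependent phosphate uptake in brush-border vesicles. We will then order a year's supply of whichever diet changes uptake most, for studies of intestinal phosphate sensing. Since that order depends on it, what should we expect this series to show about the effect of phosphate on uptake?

The obvious prediction is that uptake falls as dietary phosphate rises. A week at 0.1% phosphorus should increase jejunal NaPi-IIb, and sustained high intake lowers it. However, that adaptation depends partly on calcitriol and transporter turnover, which are slow. The kidney withdraws its transporters within hours, but the intestine need not follow.

Four hours after feeding begins, the jejunum may therefore retain its adapted capacity. Luminal phosphate could even recruit transporters to the membrane in depleted animals, raising uptake. Any such response may be regional, so a flat jejunal result could conceal a change in the duodenum.

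Several other explanations are covered. Washed vesicles largely exclude tracer dilution by dietary phosphate, a common feeding schedule controls time of day, and intake records will expose food refusal.

Sodium matching leaves a harder problem. The top diet adds 1.1 g phosphorus per 100 g, and 1.1/31 gives about 35 mmol of NaH2PO4. The control therefore needs 35 mmol NaCl, or 0.035 × 58.4, about 2 g per 100 g. Chloride thus falls as phosphate rises, while the acidic phosphate salt also changes luminal pH and buffering. Even a clean dose response might reflect the salt chosen, and selecting the largest change could favour that artefact.

The best expectation is little change in jejunal uptake, with a rise at the higher doses plausible and steep, graded suppression less likely. Confidence is moderate that chronic downregulation will not be reproduced, and low about the direction of any acute change.

The series should go ahead with two precautions. Duodenum should be collected from the same rats and assayed separately. The year's order should then wait until the leading diet's effect recurs in fresh animals, alongside the same phosphorus dose supplied as a neutral phosphate mixture with sodium matched. Agreement between the formulations would support buying the diet for studies of phosphate sensing.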